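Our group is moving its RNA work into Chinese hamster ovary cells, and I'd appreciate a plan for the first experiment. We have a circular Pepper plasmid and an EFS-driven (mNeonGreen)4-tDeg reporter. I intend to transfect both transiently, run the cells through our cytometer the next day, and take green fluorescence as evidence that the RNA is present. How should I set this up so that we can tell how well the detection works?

Test the reporter's promoter as part of that first run. In transiently transfected HEK293T cells, EFS makes this reporter bright without any Pepper and leaves only about twofold activation, whereas UbC gives a nearly dark background and roughly tenfold activation. Green cells alone therefore don't establish that the RNA is there. Whether EFS behaves this way in hamster cells is unsettled, so assume neither outcome.

Make a UbC version by replacing miniCMV in Addgene #129402, using MluI and HindIII. Transfect each reporter with and without circular Pepper in triplicate, and keep some cells untransfected. At 24 h, read the FITC channel. For each reporter, divide mean fluorescence with Pepper by mean fluorescence without it, and compare the no-Pepper cells with the untransfected ones.

Should both reporters glow alone, verify the degron sequence and test degradation with an untagged reporter and MG132. Otherwise, let this comparison choose your plasmid. A usable reporter sits close to untransfected cells until Pepper is added and then rises strongly. Keep EFS if it does that, and move to UbC if only EFS glows without Pepper.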